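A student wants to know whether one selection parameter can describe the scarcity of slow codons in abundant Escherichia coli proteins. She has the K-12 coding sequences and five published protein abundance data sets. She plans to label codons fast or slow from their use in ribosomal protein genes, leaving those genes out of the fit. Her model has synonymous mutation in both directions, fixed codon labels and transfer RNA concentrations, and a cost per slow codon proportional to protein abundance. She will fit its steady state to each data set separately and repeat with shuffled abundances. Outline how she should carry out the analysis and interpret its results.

She should fit the steady-state curve to each data set, and conclude that one selection parameter describes the trend if the curves follow the data, give similar estimates and clearly outperform the shuffled fits.

First she should count fast and slow codons in each non-ribosomal gene, omitting methionine and tryptophan, and put all five abundance sets on a common scale, such as parts per million. The expected slow fraction is 1/(1 + K exp(Sa)), where a is abundance, S is the scaled selection parameter, and K is the ratio of slow-to-fast to fast-to-slow mutation rates. Weakly expressed genes largely determine K. She can fit by binomial likelihood, bootstrap over genes for intervals, and plot residuals against abundance.

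Holding transfer RNA pools and labels fixed would mislead if they changed as quickly as codon usage equilibrates. However, changing a preference affects thousands of sites at once and is strongly constrained, whereas a synonymous substitution affects one. E. coli and Salmonella retain essentially the same preferred codons despite extensive synonymous divergence, so the assumption is sound here.

Shuffling should drive S towards zero and remove the improvement over a constant slow fraction. Consistent positive estimates from the real data, with no systematic residual trend, would support the model as a description of average codon use. Consistent curvature in the residuals would instead mean that a single cost proportional to abundance is too simple.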